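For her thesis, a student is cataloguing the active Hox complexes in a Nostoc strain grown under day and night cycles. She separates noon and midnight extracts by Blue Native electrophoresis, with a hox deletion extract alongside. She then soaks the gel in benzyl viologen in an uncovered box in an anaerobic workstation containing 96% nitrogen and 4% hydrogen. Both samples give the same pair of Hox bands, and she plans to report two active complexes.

Hydrogenase forms differ in how much hydrogen they need to produce a band.

Question 1. Is her catalogue necessarily complete?

Answer. No. Workstation gas supplies only about 30 µM H2, which can leave even a principal complex unstained.

Question 2. How should she stain instead?

Answer. She should seal the gel in anoxic buffer with 1 mM benzyl viologen, flush with 100% H2 at a vented station, and maintain that gas until no more bands develop.

Question 3. What is workstation gas still useful for?

Answer. A duplicate stained in it, with matching load, dye and time, identifies the forms that need high hydrogen.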